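A native gel is meant to show whether a protein complex is still assembled. After treatment with the cross-linker DSSO, however, a complex that is whole in solution can split during the run, possibly because the modification weakens a contact. A good preparation then gets thrown away.

A harvesting protease is meant to lift the cells that grow out of heart tissue. It probably takes the dish's fibronectin coating as well. Without serum to replace this, new cells cannot grip, and falling yields get blamed on the tissue.

Each procedure appears to disturb something vulnerable, and the damage is then read as a property of the sample.

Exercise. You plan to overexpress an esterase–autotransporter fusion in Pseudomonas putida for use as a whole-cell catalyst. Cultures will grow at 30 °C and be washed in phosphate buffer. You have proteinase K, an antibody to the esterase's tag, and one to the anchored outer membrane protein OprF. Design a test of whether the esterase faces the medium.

Solution. Digestion corresponds to the gel run or the harvest, and fusion inside a stressed envelope is the vulnerable material. If protease enters, that pool vanishes and is scored as external, so you could adopt a catalyst that displays almost nothing.

In E. coli carrying difficult fusions, anchored OmpA can be about 90% preserved while soluble periplasmic SurA is almost halved. Whether OprF is equally misleading is only a suspicion, which a soluble marker will test.

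Choose a periplasmic protein and verify that proteinase K digests it in lysate. Blot it alongside the fusion and OprF in mock and treated portions of one induced culture, with replicates. Accept exposure only if the fusion loses clearly more than this marker. Then, much as the split complex is rechecked in solution, confirm without digestion by staining unpermeabilised cells.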